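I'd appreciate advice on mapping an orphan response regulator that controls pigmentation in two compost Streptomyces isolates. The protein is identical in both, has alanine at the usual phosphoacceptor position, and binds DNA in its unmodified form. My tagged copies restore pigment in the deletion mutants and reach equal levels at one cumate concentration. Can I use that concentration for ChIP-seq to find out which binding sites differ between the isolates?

Yes, go ahead. A second dose is worth adding when binding depends on phosphorylation, which can differ between strains and mask sites despite equal protein. Your regulator lacks the acceptor aspartate and binds unmodified, so matching abundance is appropriate.

Sequence replicates with untagged and uninduced controls, keep thresholds identical, and compare enrichment locus by locus, treating promoters separately. Look for gene loss or promoter changes behind unmatched peaks. Experience across labs is mixed and regulators vary, so check that your apparent differences survive a looser enrichment cutoff.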